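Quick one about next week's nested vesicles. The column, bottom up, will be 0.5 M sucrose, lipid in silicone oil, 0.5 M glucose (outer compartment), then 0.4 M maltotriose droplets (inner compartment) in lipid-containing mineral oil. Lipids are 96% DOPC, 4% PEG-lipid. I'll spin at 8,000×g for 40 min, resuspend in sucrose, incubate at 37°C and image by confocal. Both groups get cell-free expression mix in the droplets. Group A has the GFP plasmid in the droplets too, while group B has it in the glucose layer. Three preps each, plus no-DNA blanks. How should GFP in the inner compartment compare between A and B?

GFP can be made only where plasmid and expression mix meet. Each dense droplet acquires a bilayer on entering the glucose layer, then carries a shell of that solution through the silicone oil and acquires a second bilayer on entering the sucrose. In A, DNA and machinery travel together. In B, the inner bilayer separates them.

Transient pores during assembly could breach that separation. To erase the difference, however, they would have to admit plasmid into most inner vesicles while retaining ribosomes and enough small substrates for synthesis. A plasmid is a megadalton polyanion roughly 100 nm or more across, so brief, small pores will rarely pass it. A large rupture would more likely spill the mix, giving a dark vesicle or a single merged compartment.

Osmotic swelling is a more plausible source of such ruptures. The sugars alone are roughly matched, but expression mix can add several hundred milliosmoles per litre. Water would then enter the droplets, diluting the reaction and bursting some vesicles. This would lower the yield in both groups without favouring inner expression in B. The complete inner solution should be measured and the outer solutions balanced against it, with the silicone oil density kept between those of the glucose and sucrose layers.

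Once made, GFP is about 27 kDa and cannot cross an intact bilayer, so it accumulates where it was synthesised. The no-DNA blanks account for autofluorescence from the mix.

Among intact nested vesicles, A should therefore show clear inner GFP, varying in brightness between vesicles, while B should stay at or near the blank. Occasional fluorescent objects in B would most likely reflect rupture or mixing during assembly, so only vesicles with two distinct boundaries should be scored.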